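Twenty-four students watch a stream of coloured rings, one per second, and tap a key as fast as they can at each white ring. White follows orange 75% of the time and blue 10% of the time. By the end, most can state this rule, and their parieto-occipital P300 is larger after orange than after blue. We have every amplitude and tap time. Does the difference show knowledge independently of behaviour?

Each average mixes prepared, fast trials with unprepared, slow ones. Let preparation add amplitude A, occurring with probability p after orange and q after blue, and let knowledge alone add K. The ordinary difference is K + (p − q)A, which confounds the two. Pairing each student's orange and blue trials within 5, 10 and 15 ms of response time roughly equalises preparation, so their difference estimates K. Subtracting orange's slowest third from its fastest cancels K, exposing preparation. A vanishing first contrast, with a second resembling the original, suggests cue use. Support varies across laboratories, so test both yourself.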